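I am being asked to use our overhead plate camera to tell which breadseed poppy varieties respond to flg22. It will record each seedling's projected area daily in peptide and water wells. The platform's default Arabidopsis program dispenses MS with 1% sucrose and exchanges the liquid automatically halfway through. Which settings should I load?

Most responsive poppies show no clear weight reduction in refreshed sucrose medium, even when Arabidopsis does. Without sucrose or refreshing, they finish about a quarter lighter than controls. I cannot count on a camera to rescue the default program, and it is unclear which of the two settings is at fault. The effect is established for weight, so I will check my area readings by weighing the seedlings at the end. I will load sucrose-free MS with vitamins, disable the exchange, and compare 5 µM flg22 with water within each variety over 5–7 days.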